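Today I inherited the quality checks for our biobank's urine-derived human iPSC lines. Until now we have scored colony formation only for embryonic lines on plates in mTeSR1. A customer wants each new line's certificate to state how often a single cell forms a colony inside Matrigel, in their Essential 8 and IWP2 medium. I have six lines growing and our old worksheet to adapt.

What changes when I copy the worksheet over? It lists only Y-27632 for protection, but mTeSR1 was also supplying albumin, and Essential 8 has none. The cells will now be isolated in gel too, where the inhibitor by itself does not prevent heavy losses. I could end up certifying healthy lines as poor cloners.

So my seeding medium needs 1% (w/v) serum albumin together with 10 µM Y-27632, plus 2 µM IWP2. For 50 mL, that means weighing out 500 mg albumin and sterile-filtering once it dissolves. Buying CloneR and using it at 10% in place of the two protectants should work similarly.

I will embed roughly 3,000 cells per dish, remove albumin after a day, and report 100 × day 5 colonies / cells seeded, with the medium stated on the certificate.

I cannot assume these lines will respond, as the evidence is slim and labs disagree. Each will first get triplicate dishes with either protectant separately, both together, or CloneR.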